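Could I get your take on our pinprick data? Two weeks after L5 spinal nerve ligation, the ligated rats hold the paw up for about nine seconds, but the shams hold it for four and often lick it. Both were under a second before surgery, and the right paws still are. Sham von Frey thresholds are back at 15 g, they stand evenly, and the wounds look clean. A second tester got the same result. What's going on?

My best bet is that your shams have real mechanical hyperalgesia from the surgery itself. Exposing L5 means retracting muscle and usually removing the L6 transverse process, which can inflame or bruise the spinal nerves and sensitize the segments serving that paw. A response confined to the operated side and confirmed by a second tester is unlikely to be scoring error or general reactivity.

The normal von Frey result doesn't contradict this. Pinprick tests the response to a noxious stimulus, which can still be exaggerated at two weeks when thresholds and weight bearing are normal. Also, 15 g is the usual cutoff, so a threshold could fall substantially and still score as normal. Clean wounds say little about irritation around the nerve.

Sham hyperalgesia varies between labs, so check yours against age-matched naive rats. Apply ascending filaments past threshold, up to about 100 g, five times each, noting any that simply lift the paw. Score 0 for nothing, 1 for slight contraction, 2 for withdrawal, 3 for escape and 4 for licking or biting. Next time, record this curve before surgery too, and compare groups on the change in area above the preoperative threshold.

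The next question is whether this comes from the deep tissue injury or from minor nerve damage, especially to L4, which is easily stretched. Retest at days 21 and 28, blinded, adding acetone. A fading response across most shams favors postoperative sensitization. Persistent responses with cold sensitivity, particularly in a few rats or one surgeon's animals, favor nerve damage. At the end, stain L4 and L5 ganglia from both sides for ATF3. Substantial labeling supports axonal injury, although a few positive cells can come from cutting skin and back muscle.

For the next cohort, keep retraction brief and gentle, remove as little bone as possible in both groups, and view the sham nerve without hooking it or passing suture beneath it. Leave L4 untouched and add an anesthesia-only group. If the response persists, a group with muscle exposure but no bone removal will help locate the cause.

Your current data are still usable. Keep all the shams as surgical controls, report their rise from baseline, and treat nine versus four seconds as the effect of ligation beyond that of surgery.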